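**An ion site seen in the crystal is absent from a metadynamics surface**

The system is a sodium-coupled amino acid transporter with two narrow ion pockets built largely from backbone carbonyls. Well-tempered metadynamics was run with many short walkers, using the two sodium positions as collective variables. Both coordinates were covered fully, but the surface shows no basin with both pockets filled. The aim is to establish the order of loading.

**Possible cause:** An outward-facing side chain may be steering a coordinating carbonyl. Hills deposited on ion positions do not ensure that its rotamers equilibrate, so a stable state can disappear.

**Check:** Trace the torsions of all pocket residues in each walker, including residues donating only backbone atoms. Frequent flipping everywhere rules this cause out.

**Remedy:** Generate an independent surface for each rotamer of the slow torsion, giving all its walkers the same dihedral restraint. Next, bias that torsion at each fixed sodium occupancy to find the favored rotamer. Do not compare absolute heights between surfaces.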